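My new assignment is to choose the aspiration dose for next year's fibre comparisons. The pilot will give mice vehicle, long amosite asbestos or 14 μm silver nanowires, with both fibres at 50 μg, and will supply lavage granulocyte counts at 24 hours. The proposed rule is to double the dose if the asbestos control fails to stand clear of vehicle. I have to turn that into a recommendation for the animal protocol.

That rule could have me doubling a dose that already injures the lung extensively. At 50 μg, amosite causes worse lesions than these wires, but can give a lower count that barely differs from vehicle. A wash samples cells lying free in the airspaces and tells me nothing about thickened interstitium.

The pilot therefore needs enough mice for a paired check. From each, I will lavage one lung and log the recovery, then fix the other unwashed for blind lesion scoring. I will stain both for neutrophils. A larger share left behind with amosite would point to undercounting, while scarce neutrophils even in unwashed tissue would suggest that injury and influx have parted ways.

If the two orders differ, would carrying both into next year's comparisons give sounder rankings? My guess is that it would, so I would try showing them separately and leaving disputed pairs open.

For the protocol, I will recommend no increase on a low count alone. If the amosite sections show clear lesions, the dose stays at 50 μg.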